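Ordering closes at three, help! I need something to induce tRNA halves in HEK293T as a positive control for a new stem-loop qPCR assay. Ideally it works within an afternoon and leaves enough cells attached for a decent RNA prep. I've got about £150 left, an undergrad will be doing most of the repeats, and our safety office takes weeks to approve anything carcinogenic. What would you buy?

I'd buy a small vial of recombinant human angiogenin, about 10 µg, carrier-free and activity-tested, provided the delivered price fits. It cuts tRNA anticodon loops directly and avoids the usual inducer, sodium arsenite, which is a carcinogen.

Start with 0.5 to 1 µg/ml for one hour on 70% confluent cells, using 0.5 ml per well in a 12-well plate. That gives you 20 to 40 wells per vial, and the cells should stay attached. Freeze single-use aliquots with 0.1% RNase-free BSA, and have the undergrad lyse directly in the well, since HEK293T wash off easily.

Uptake varies and cellular RNase inhibitor can blunt the response, so save some for a more dependable fallback. Digest 2 µg of purified total RNA with roughly 100 ng of angiogenin at 37°C in neutral buffer, trying 10, 30 and 60 minutes. Clean up the best digest and aliquot it as a control for every plate.

If angiogenin is over budget, these are the alternatives:

- A synthetic RNA matching your target half is best if you only need to show that the assay works, and it gives you a standard curve.
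- An extra 150 to 200 mM NaCl for one to two hours is nearly free and suits a true stress control, but pilot it because induction varies between lines.
- Menadione, 100 µM for two hours, is cheap and can both free cellular RNases and inhibit the ligase that probably reseals cut tRNA. This U2OS recipe may not transfer, so pilot yield and attachment. It's toxic, so check with your safety office before ordering.

I'd skip peroxide, which is too inconsistent for a positive control.

On the first run, check for halves at 30 to 40 nt on a 15% urea gel, by staining for the digest or northern for treated cells. Stem-loop primers depend on the exact 3′ end, so they can miss real cleavage. Include gel-purified full-length tRNA too, to check that it isn't supplying your signal.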